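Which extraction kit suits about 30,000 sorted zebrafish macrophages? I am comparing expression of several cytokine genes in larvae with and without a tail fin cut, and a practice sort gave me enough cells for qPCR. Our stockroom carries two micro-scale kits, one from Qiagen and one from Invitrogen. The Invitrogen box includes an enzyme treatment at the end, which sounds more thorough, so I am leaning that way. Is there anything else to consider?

Choose Qiagen's RNeasy Plus Micro. With small samples, its gDNA Eliminator column by itself clears almost all genomic DNA. RNAqueous Micro's DNase sounds thorough but leaves more, some persisting through another digest, and that can masquerade as expression. The evidence is slim and comes from whole embryos, so verify it on your macrophages. Put 2 ng of RNA into qPCR without reverse transcription, beside no-template controls. Use reference-gene primers that amplify genomic DNA, plus primers for a multicopy repeat, which detects what the gene overlooks. Faint repeat signal alone makes further digestion optional. If both appear, add Heat&Run DNase and retest.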